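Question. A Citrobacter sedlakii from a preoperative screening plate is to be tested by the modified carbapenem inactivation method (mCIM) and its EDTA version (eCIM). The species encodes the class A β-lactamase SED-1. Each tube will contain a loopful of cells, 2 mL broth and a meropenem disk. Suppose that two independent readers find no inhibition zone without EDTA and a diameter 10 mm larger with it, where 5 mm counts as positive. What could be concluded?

Model answer. Reading error is an unlikely explanation, since two people agree on twice the required increase.

The difficulty lies in treating intact, heavily concentrated organisms as though they were isolated enzyme. Disappearance of a substrate depends on how many cells are working as well as how efficient each is. Its preservation by an inhibitor may likewise mean either that catalysis was blocked or that the population was held down.

Two accounts therefore fit. The isolate may have acquired a metallo-β-lactamase (MBL), which EDTA deprives of zinc. Alternatively, weak hydrolysis by SED-1 may have exhausted the disk, while EDTA plus meropenem suppressed susceptible cells in the second tube. That mechanism is inferred from little evidence, but an isolate with only SED-1 can give this pattern. Growth on a screening plate doesn't separate the accounts, so a definite report could assign an enzyme that isn't there.

One can conclude only that both tests are positive, with carbapenemase and enzyme class unconfirmed. Keep precautions in place and request carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistance and an MBL gene would uphold the first account. Susceptibility and negative PCR would favour the second without proving it, as some IMP producers behave that way too. Next compare imipenem with imipenem-relebactam in the mCIM, using known serine and MBL controls. A zone that returns with relebactam supports a serine enzyme. If doubt remains, sequence the isolate before dismissing the eCIM or ending precautions.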